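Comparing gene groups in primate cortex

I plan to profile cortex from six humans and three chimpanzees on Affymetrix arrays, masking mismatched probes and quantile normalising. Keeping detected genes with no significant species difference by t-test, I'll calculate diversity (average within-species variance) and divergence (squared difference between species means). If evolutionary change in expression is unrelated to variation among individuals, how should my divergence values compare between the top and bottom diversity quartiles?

Each gene's signal begins as a species level plus individual variation, then picks up tissue and array noise. Masking removes probe mismatch effects and normalisation aligns the arrays, but the individual scatter survives both. It then enters your diversity directly and your divergence through the uncertainty in the means.

With six humans and three chimpanzees, the expected squared difference equals the true squared difference plus one sixth of the human variance and one third of the chimpanzee variance. For similar variances, that adds half the within-species variance. This would be negligible only if true differences were much larger than the sampling error, and those are the very genes your next step discards.

The t-test leaves behind a biased set. With a pooled test at 5% and seven degrees of freedom, a gene stays only if its squared difference is below about 2.8 times its pooled variance. Quiet genes are therefore kept only when their divergence is tiny, while variable genes can stay with large differences. Both effects push in the same direction, and both scale with diversity itself.

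You should expect clearly higher divergence in the top quartile even when evolutionary change is unrelated to individual variation. As a rough guide, a tenfold difference in diversity could yield a divergence ratio approaching tenfold. To test the biology, drop the significance filter and fit a model separating between-species variance from sampling variance, or compare against simulations with independent true divergence passed through your whole pipeline. Subtracting the sampling term alone won't undo the filter.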